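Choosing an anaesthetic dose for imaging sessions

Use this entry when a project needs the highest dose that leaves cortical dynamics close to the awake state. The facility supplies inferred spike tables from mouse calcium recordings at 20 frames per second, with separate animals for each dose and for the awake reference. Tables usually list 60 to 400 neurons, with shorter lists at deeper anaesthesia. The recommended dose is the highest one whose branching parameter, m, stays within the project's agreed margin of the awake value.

1. Before ranking doses, plot each mouse's multistep regression estimate against neuron count, using many random subsets. Fixed cells summed into slow frames can understate m, severely below around 100, making acceptable doses look disruptive.
2. Blind to dose, fix one count where the plots flatten. Try 125 upward, but verify it, because that threshold reflects one model.
3. Exclude mice below it and record exclusions per dose, since tiny matched samples remain unevenly biased.
4. Average repeated draws at that count, then apply the margin, so that cell yield does not choose your dose.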